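If a labelled molecule looks normal, does it work normally? In budding yeast, two proteins of arginine synthesis can each carry a tag without trouble, yet cells with both tags can fail to grow unless fed arginine. Possibly their enzyme assembly withstands only one disturbance. On rich medium, nothing seems wrong.

In the parasite Toxoplasma, a kinase fused to a fluorescent protein and a destruction tag can support gliding so poorly that destroying it makes no further difference. The kinase then appears unnecessary. Bulk is probably to blame. Both labels pass casual inspection while compromising one particular function.

Keep them in mind when booking our confocal for a job like this.

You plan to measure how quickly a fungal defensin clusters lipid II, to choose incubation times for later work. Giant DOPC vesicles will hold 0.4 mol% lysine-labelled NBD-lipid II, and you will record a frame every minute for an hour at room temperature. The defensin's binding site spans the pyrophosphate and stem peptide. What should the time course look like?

Your probe is also a tagged component of an assembly, with the tag beside a contact. Evenly glowing vesicles are no more reassuring than yeast on rich medium. And as with the kinase, the label may remove the response before you apply the treatment. The trace could stay flat all hour, suggesting wrongly that clustering is slow or absent.

NBD on the lysine can wholly hide clustering by ligands that engage the stem, however dispensable the side chain appears. The dye probably interferes, though this rests on one defensin and the blocked step is unknown.

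We recommend bringing lipid II labelled at the omega end of its tail, still at 0.4 mol%, with untreated vesicles for comparison. Also book atomic force microscopy on bilayers with and without 1 mol% native lipid II, to confirm that assemblies form without dye by your chosen time.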